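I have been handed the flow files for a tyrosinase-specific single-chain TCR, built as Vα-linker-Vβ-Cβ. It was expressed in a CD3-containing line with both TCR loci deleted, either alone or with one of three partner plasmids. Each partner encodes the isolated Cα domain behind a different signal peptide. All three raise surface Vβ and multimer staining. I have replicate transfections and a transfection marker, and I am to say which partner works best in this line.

The partners are all isolated Cα domains, so these cells contain no full-length α. I would distrust rescue by a lone complete α as evidence of mispairing in T cells, because it faces no competition from β or Cα. Here, though, rescue is simply the assembly we designed, and adding competitors would not help me choose a plasmid.

I will gate on matched marker expression, subtract the signal from the single chain alone, and compare Vβ and multimer intensities. I will pick the strongest partner if its lead exceeds replicate variation.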